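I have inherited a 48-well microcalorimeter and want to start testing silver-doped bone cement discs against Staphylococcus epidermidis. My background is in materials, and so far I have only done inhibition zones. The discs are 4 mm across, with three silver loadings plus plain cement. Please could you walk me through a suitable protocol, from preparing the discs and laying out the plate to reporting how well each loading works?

I would incubate each disc in inoculated broth and measure how long it delays growth compared with plain cement.

1. Check that the discs fit your vials. Mould them aseptically to equal thickness and finish, and cure for at least 24 hours. Avoid autoclaving, and give all the same brief sterile rinse.
2. Dilute an overnight culture, such as biofilm-forming ATCC 35984, to about 10⁵ CFU/mL in Mueller-Hinton broth, confirming by plate count. Keep the medium constant, since chloride and proteins bind silver.
3. Use five discs per cement, four bacteria-only wells, one sterile disc of each cement to reveal chemical heat, and four tenfold inoculum dilutions. That makes 32 wells, leaving 16 for sterile references if your model needs them. Randomise sample positions.
4. Add equal volumes, typically 200 to 300 µL, seal, equilibrate as the manual directs, and record at 37 °C for 48 to 72 hours.
5. Plate from silent wells using a silver neutraliser, because no heat does not prove killing.
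6. Repeat with three independent cultures. Report delay to a fixed threshold such as 10 µW, growth rate, peak and total heat, with standard deviations and the number of wells without growth.

To test surface colonisation instead, expose discs to bacteria for two hours, rinse, and measure in fresh broth. Also try discs presoaked for a week, since silver release usually falls quickly.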